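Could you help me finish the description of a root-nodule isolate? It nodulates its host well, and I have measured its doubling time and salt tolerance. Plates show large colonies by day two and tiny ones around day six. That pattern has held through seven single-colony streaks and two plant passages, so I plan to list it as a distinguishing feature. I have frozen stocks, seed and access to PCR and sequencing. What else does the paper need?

It needs evidence that this is one organism. Two bacteria can travel together through streaking, probably in clumps, and can occupy one nodule even when only one nodulates. Your pattern could therefore persist in a mixture, and further streaking may never resolve it. I would proceed as follows, taking most care over steps 2 to 4.

1. Run BOX-PCR on three or more independently grown cultures. Substantial differences point toward a mixture, but a single inconsistent band means little.

2. Put a single colony into buffer containing sodium deoxycholate and vortex on the highest setting for a full five minutes. I cannot give you an established concentration, so prepare a dilute series and a tube without detergent. Work with a level that leaves both types alive, or you could mistake the death of one for successful separation.

3. Spread serial dilutions and keep the plates for at least a week so that the slow type can emerge. Pick several large and several tiny colonies.

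4. Regrow every pick, checking that it yields just one morphology and the same fingerprint in replicate cultures.

5. Inoculate the host with each line separately, leaving some plants uninoculated. Nodules from a pure line should give back only that type. Save any line that cannot nodulate, as it may be a companion organism.

6. Sequence each line's 16S rRNA gene and back up the identification with housekeeping genes or MALDI-TOF. Compare fingerprints even when species names agree, and test any surprising nodulator for nodC and nifH.

True-breeding, genetically distinct lines should be published as co-isolated strains, with doubling time and salt tolerance measured afresh. Dimorphism becomes plausible if the types match genetically, particularly if well-dispersed cells still give both. Meanwhile, call purity unresolved.

Experience with this treatment is slim, and its advantage over vortexing alone is untested. Your detergent-free tube will help you judge that for this isolate.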